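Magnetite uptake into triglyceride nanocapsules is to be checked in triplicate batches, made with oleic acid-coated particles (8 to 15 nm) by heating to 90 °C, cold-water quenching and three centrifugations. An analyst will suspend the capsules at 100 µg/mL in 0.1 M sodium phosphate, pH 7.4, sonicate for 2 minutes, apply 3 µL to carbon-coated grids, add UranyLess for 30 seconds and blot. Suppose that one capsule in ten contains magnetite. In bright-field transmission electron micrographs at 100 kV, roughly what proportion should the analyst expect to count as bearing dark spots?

I would expect one in ten if magnetite were the only source of dark spots. Particles of 8 to 15 nm are readily visible through lipid at 100 kV, so I am more concerned about what else will look like them.

UranyLess is a lanthanide salt stain, and lanthanide phosphates are extremely insoluble. Here it meets 0.1 M phosphate on the grid with no intervening rinse. The 3 µL drop holds 300 nmol of phosphate, roughly 30 µg, against only 0.3 µg of capsules. Precipitation should be almost immediate, producing dense grains and clumps that can overlap magnetite in size and settle on or around capsules. In projection, a surface deposit can look enclosed.

How much would matter? If only one empty capsule in nine acquired a convincing speck, the count would double to 20%. With this much phosphate, I think that is easily exceeded. Free magnetite surviving centrifugation could also overlap capsules, but that should be minor by comparison.

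I therefore expect well over one in ten to show dark spots, possibly most, with some fields too dirty to score. The exact proportion cannot be predicted and would not measure loading. The analyst should suspend the capsules in water, or rinse the grid several times with water before staining, and examine unstained grids alongside magnetite-free capsules prepared identically. Elemental analysis for iron or electron diffraction can confirm doubtful spots. With clean preparation, the count should return to about 10%.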